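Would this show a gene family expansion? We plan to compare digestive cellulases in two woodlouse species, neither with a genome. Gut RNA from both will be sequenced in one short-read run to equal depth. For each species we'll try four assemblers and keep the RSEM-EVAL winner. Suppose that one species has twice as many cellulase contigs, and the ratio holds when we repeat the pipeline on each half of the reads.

Deeper sequencing of one species would be the obvious suspect, but your depths are matched.

Look instead at what the halves have in common. Splitting data tests only what differs between the pieces, so a shared influence passes for a stable finding. Psychologists see this with certain attention scores, which agree across halves of a session but poorly across weeks, probably because a temporary state affects the entire session.

Both of your halves inherit the same selection rule. RSEM-EVAL follows completeness and can tolerate abundant duplicates and misassemblies, notwithstanding its penalty on size. It may hand you inflated contig counts, and the inflation needn't be equal between species. You could be reporting assembly redundancy as evolution, so that result wouldn't establish an expansion.

Score every candidate with TransRate too, keeping the reads and minimum contig length, say 200 bases, the same. Its ranking can be close to the reverse, which means that trusting either score alone mostly settles which assembler wins. Some labs find more agreement than others, so see what yours do. Don't simply switch, because TransRate tolerates fragments, which also inflate counts. Compare complete BUSCOs and single-contig protein coverage, then use duplicated BUSCOs and uncovered bases to find each species' least redundant assembly among the similarly complete ones. Recount distinct, nearly full-length cellulases there, and treat the excess as a candidate expansion only if it survives.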